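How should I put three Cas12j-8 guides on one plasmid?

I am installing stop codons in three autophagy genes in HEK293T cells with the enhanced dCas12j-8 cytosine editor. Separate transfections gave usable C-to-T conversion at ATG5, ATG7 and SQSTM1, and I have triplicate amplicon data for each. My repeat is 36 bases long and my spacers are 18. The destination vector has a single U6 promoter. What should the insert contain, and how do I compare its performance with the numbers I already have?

Your percentages arise when a U6 transcript becomes a working guide, brings the editor to its target and leaves a changed base in some fraction of the reads. They reflect what happens inside cells, which purified reactions do not fully predict. Cas12j processes arrays with its RuvC site in vitro, so a dead editor looks as though it must need tRNAs or ribozymes. In HEK293T cells, though, expect a plain three-spacer array to edit roughly as well as single guides, even without a 3′ HDV ribozyme.

After U6, place repeat, ATG5 spacer, repeat, ATG7 spacer, repeat, SQSTM1 spacer and terminator. That takes about 3 × (36 + 18) + 7 = 169 bases, plus cloning ends.

Support for this design is still narrow, so rerun your singles beside the array and a mixture of all three plasmids. Use equal editor and total guide DNA throughout. Divide array editing by control editing at the same cytosine, and keep the array if it matches the mixture within replicate scatter. If it alone lags, try reordering spacers, a terminal repeat or a 3′ ribozyme before internal tRNAs. None is a proven fix.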